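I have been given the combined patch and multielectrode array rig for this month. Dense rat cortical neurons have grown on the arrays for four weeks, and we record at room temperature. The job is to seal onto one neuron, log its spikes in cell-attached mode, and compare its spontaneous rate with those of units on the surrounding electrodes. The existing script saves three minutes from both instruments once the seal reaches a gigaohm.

That trigger has to change. The array only listens, but my pipette pushes fluid and membrane, launching a calcium wave that can travel 700 µm. I should expect around a third of nearby neurons to respond, with wide variation, and to remain easier to fire for minutes. The script would save precisely that period as spontaneous activity. Bath solution in the pipette won't prevent this, and normal input resistance wouldn't rule it out.

I'll approach with just enough pressure to keep the tip clean, release it, seal, and start a timer. Data from both instruments will count only after 10 minutes, and never before 5. Any further approach resets the timer, even if it fails. Every dish gets the same delay.

The recovery time is only loosely known, and extending it to the sealed cell is a precaution. I'll therefore leave the array running through my first few approaches and bin spikes by minute. Units that react get examined separately, to see that they regain their earlier rates, and the cell-attached rate should level off too.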